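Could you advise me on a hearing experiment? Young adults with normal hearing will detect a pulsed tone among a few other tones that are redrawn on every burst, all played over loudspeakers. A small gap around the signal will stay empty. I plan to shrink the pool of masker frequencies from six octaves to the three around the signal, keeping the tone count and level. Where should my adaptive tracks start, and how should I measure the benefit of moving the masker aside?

Each threshold comes from a staircase that lowers the signal after correct answers and raises it after errors, so the listener needs to hear it at the outset. Density arithmetic suggests that your change will cost about 4 dB. Expect nearer 20 dB on average, and possibly more when the sources share a loudspeaker.

That figure holds for four 45 dB SPL tones and a gap of ±1/3 octave, so check it if your settings differ. Its cause is unknown, and listeners, practice and tone density could contribute alongside range.

Get a first estimate using a masker with the same count, level and timing, placed within a third of an octave of the signal. Start your narrow tracks above that threshold. Interleave both ranges in the same people, and express each threshold relative to that person's threshold in quiet.

For the benefit of separation, subtract the separated threshold from the co-located one within each range. A borrowed six-octave baseline would understate the narrow masker's release. Give each range its own, and reserve at least 20 dB of headroom.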